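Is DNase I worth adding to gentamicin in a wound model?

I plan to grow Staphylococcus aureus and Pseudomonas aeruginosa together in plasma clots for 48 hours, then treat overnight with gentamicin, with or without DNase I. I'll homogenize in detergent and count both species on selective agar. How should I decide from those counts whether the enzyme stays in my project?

Best answer: Expect more S. aureus colonies with DNase I, even with gentamicin present, and don't drop it on that basis. The enzyme frees single cells from clusters. That probably causes the rise, since a whole cluster makes just one colony, as a lone cell does.

Add untreated and enzyme-only clots. Report each species per whole clot, including cells from the treatment fluid and rinses, washed free of drug. The enzyme-only arm reveals the shift, but subtracting it could erase real growth.

Next, divide a washed homogenate that has never seen enzyme. Give one half DNase I and the other buffer, too briefly for growth, then inspect both under the microscope and plate them.

Few clumps and similar counts in both mean you should treat your higher counts as probably real. Persistent clumps call for stronger dispersal. Smaller clumps with more colonies mean you are undercounting. In that case, first try briefly digesting washed samples from all four arms, confirm that this spares already dispersed cells, and judge DNase I once clump sizes match.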